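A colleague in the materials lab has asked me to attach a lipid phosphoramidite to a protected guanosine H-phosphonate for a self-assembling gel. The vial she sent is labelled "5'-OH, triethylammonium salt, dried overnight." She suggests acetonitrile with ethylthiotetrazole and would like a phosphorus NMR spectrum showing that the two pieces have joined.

The triethylammonium counterion catches my eye, because these salts can resist dissolving in acetonitrile. Neither ethylthiotetrazole nor extra pyridinium trifluoroacetate cures that. Although nothing needs detritylating, I will stir it in dichloromethane with water (10 equivalents) and dichloroacetic acid (9) for 10 minutes, then add pyridine (18). I will strip the solvent and co-evaporate three times with dry acetonitrile, without washing. That can give a soluble residue that couples with no added activator. Its generality is uncertain, so I will check a portion for dissolution and, after coupling, a signal near 140 ppm.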